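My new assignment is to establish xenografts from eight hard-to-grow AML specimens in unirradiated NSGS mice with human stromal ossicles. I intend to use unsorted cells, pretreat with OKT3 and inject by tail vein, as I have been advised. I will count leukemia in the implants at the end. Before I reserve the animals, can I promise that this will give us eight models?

No, I can't. I can expect the route to keep T cells under control, but only about half of poor specimens engraft with it. I should budget for something like four models, without treating that number as guaranteed.

The advice is still sound. If I put these cells straight into ossicles or bone, T cells would expand from roughly half of such specimens despite the OKT3, and I could lose mice to graft-versus-host disease before learning anything about their leukemia. I don't need the mechanism, which remains uncertain, to act on that.

Here is what I need to do.

1. I will use 2.5 µg BMP-2 per scaffold and book injections six weeks later. At four weeks I would have hardly any niche.
2. I will add 1 µg OKT3 for every million leukocytes and leave them for 15–30 minutes.
3. With no wash in between, I will inject 1.0 million cells per mouse by vein, going as low as 0.4 million for scarce specimens.
4. I will log weights and bleeds. My cutoff for T-cell expansion is 1% human CD45+CD3+ cells. My separate cutoff for AML is 1% human CD45+ cells carrying CD33, CD34 or CD14.
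5. I will harvest at 24 weeks, or at humane endpoints, keeping ossicles and mouse marrow in different tubes. I mustn't write off a specimen on blood alone, because weak grafts sit mostly in the implants.

I also can't claim that this route engrafts best everywhere. Labs get different answers, and some obtain quicker grafts by injecting the ossicle. I will take one T-cell-rich specimen, treat it as a single batch and give it to four mice per route, checking CD3 every three weeks and ossicle AML at harvest.

I will tell the group to expect about half to take, and schedule all eight for intravenous injection.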